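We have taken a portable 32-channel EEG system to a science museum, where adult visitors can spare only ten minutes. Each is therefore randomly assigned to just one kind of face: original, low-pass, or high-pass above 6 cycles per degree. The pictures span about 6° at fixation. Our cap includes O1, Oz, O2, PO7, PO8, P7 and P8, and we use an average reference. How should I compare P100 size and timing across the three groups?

One of your groups sees small, central faces containing only fine detail. Such images can drive O1, Oz and O2 negative during the P100, so the customary occipital score could compare a rebound in that group with real peaks in the others. An average of all visitors could conceal this.

Plan on PO7 and PO8 for everyone. First plot each group at those five electrodes, adding scalp maps near 100 ms, and retain only sites that peak positively in all groups, regardless of effect size. The reversal is not found everywhere, so your portable setup needs this check.

Use a common window of 60 to 140 ms, stretched later if any group's peak lacks clearance. Expect no particular ranking, since labs disagree about both the timing and the size of the high-pass response. Extract each visitor's highest local maximum per electrode, verify that it precedes the N170 at P7 and P8, and check polarity wherever a peak is missing. Analyze amplitude and latency with filter as a between-participant factor and hemisphere as a within-participant factor.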